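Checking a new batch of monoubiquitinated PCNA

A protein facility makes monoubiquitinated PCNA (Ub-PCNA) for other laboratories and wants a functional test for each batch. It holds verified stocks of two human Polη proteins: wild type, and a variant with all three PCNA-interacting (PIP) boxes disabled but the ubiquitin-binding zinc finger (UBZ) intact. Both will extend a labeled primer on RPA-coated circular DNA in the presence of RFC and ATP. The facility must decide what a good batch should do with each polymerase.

A good batch should stimulate wild type and inhibit the variant. It seems natural to require some stimulation of the variant, since its UBZ can recognize ubiquitin, but that rule would discard good Ub-PCNA. Clamp loading appears to make the primer end harder to reach. The internal boxes PIP1 and PIP3 overcome this obstacle, and the UBZ stimulates only when at least one PIP box remains.

1. Assemble reactions with 1.3 nM singly primed template, 360 nM RPA, 10 nM RFC, 50 mM NaCl and 10 mM magnesium chloride, plus ATP and dNTPs.
2. For each polymerase, prepare four reactions: no clamp, unmodified PCNA, reference Ub-PCNA and new Ub-PCNA. Use each clamp at 20 nM trimer.
3. Add polymerase to 1 nM, incubate for 10 minutes at 30°C, then stop the reactions and run a denaturing gel.
4. Measure the fraction of primers extended beyond one fixed length. Choose a length at which the no-clamp signal is strong enough to show a fall without being saturated.
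5. Calculate R = fraction with clamp / fraction without clamp, always within the same polymerase.
6. Confirm that wild type gives R above one with PCNA, which shows that loading works. Require a further increase with the new Ub-PCNA, comparable to that with the reference.
7. Require R below one for the variant with every clamp. If its lanes are equal, check loading and signal saturation. If it is stimulated, suspect a mix-up or a contaminating polymerase, including one carried in with the new batch.

The wild-type lanes are the ones that demonstrate functional ubiquitin, because unmodified PCNA also inhibits the variant.

The evidence for this pattern is limited and qualitative, so set numerical limits from replicates of verified materials. The obstruction is inferred, and omitting RFC tests whether the decrease depends on loading. Recheck the pattern if you change protein ratios or use linear DNA, from which PCNA can slide off.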